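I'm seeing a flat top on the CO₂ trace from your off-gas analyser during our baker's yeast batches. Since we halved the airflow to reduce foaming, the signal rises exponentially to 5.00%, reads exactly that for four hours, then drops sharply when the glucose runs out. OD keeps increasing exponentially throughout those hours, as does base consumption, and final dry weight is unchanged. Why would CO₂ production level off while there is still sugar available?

CO₂ production almost certainly kept rising, but the analyser reached the top of a 5% range. Halving the airflow roughly doubles the CO₂ concentration in the exhaust. A biological plateau wouldn't sit at exactly 5.00% while OD and base consumption climbed exponentially.

In order of preference, these are your options:

1. Check the analyser's own display during the plateau. If it reads above 5%, rescale the output and logger. If it also sticks, select a higher range, if available, and calibrate with a suitable span gas.
2. Restore the original airflow and control foam with antifoam, starting around 0.1 mL/L. Watch dissolved oxygen, since antifoam can reduce oxygen transfer.
3. Keep the low airflow and use a 10 or 20% sensor, or dilute the sample 1:1 with nitrogen using mass flow controllers and double the readings. Expect an undiluted peak around twice your old one.

For a quick confirmation, restore the airflow briefly early in the plateau. The reading should come back on scale and then resume climbing.

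For the batches already run, mark those four hours as above range and exclude them from CO₂ evolution rates and respiratory quotients. Total CO₂ will be underestimated, which affects carbon balances, but your OD and dry weight results stand.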